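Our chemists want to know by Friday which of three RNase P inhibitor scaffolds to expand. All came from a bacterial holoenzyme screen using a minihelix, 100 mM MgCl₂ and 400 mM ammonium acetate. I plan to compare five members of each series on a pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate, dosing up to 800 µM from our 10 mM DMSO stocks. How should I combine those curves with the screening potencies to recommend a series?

Your recommendation depends on the new assay working, and as planned it may barely cleave. Your top dose brings in 100 × 0.8 mM / 10 mM = 8% DMSO. Although the minihelix reaction can tolerate 30% in high magnesium and salt, the mimic in your leaner buffer may tolerate only about 2%. You could end up ranking noise, with vehicle normalization still displaying 100% activity.

Spend the first day measuring initial rates in the new assay at 0, 0.5, 1, 2, 5, 8 and 10% DMSO, since the limit is known for only a few systems. Keep your stocks if 8% matches the solvent-free rate. Otherwise, concentrate them enough to meet your limit, or dissolve fresh solids in PEG 200. Aim for 10% final PEG, after checking solubility and titrating it too.

Run all fifteen compounds in one solvent, within the linear phase, alongside solvent-free wells. Rank on these curves without averaging in the screening potencies, which can differ severalfold or more in either direction. Favor the series that inhibits on a denaturing gel, binds the enzyme and displaces substrate without simply binding the substrate RNA.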